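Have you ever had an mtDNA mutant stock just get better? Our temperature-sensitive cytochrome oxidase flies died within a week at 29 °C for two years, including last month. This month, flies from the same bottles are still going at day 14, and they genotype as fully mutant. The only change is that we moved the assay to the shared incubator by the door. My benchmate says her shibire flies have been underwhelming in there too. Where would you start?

I'd start with the incubator, which is probably running cooler than its display says. Two different temperature-sensitive stocks underperforming in the same place points strongly to that, and a degree or two can be enough. Suppression appearing across your bottles within a month is much less likely.

Put a calibrated logger beside the vials for 48 hours, with its probe in a vial of food. A steady low reading means the setpoint needs correcting, while dips suggest door openings, draughts or a programmed night cycle. Check the fan, and try a middle shelf towards the back.

Meanwhile, split age-matched siblings between this incubator and the old one, with controls in both. If they die on schedule in the old one, move back and discard this month's run. Only if they survive at a verified 29 °C would I backcross to remove possible nuclear suppressors.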